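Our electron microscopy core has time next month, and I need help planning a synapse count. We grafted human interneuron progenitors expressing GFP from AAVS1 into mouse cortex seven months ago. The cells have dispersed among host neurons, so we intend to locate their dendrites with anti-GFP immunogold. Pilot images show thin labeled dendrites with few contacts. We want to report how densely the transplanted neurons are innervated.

What stands out is that GFP is your only evidence that a dendrite is human. Progenitors can stop expressing it as they become neurons, AAVS1 notwithstanding, and you would score their dendrites as mouse. If those neurons are the more developed ones, your synapse density will be too low. Only limited observations support that link, so test it before using your booking.

Start with light microscopy on neighboring sections. Select human neurons using human nuclear antigen and MAP2, and add DCX to flag the younger ones. Then uncover the GFP channel and calculate the detectable share by animal and by maturity. Because your method uses an antibody, score antibody-detected GFP here, recognizing that immunogold may be less sensitive.

If almost every human neuron is labeled, keep your design. Otherwise, identify dendrites with STEM121, after validating it in your fixative, and compare synapses per unit length in profiles with and without GFP. Present the pilot as describing GFP-positive dendrites, with a statement that better-innervated neurons may have been missed.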